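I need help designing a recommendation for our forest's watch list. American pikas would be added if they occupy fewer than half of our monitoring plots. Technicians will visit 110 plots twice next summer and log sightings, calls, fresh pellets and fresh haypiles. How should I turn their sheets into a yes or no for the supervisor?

Occupancy estimated from mixed pika sign depends on whether the model lets some detections be false. Giving each sign true and false detection rates lowers the initial estimate by about a quarter compared with standard pooling. A hypothetical 0.60 would become roughly 0.45, crossing your threshold.

Have technicians grade each observation. You can treat sightings, fresh mucus-bound pellets and fresh pellets accompanying a fresh haypile as unambiguous, and the remainder as ambiguous. Store a yes or no for each sign and grade on every plot visit, excluding old material.

Fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where z indicates occupancy and p_s and f_s are the sign's true and false detection probabilities. Set f_s to zero for unambiguous evidence. Then fit a version without any false positives, and repeat with stricter grades and other priors.

Nobody has established which model comes closer to the truth, so give the supervisor both estimates with intervals. Recommend listing if both fall below half, and no listing if both exceed it. If they split, state that the listing decision turns on whether ambiguous sign is trusted.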